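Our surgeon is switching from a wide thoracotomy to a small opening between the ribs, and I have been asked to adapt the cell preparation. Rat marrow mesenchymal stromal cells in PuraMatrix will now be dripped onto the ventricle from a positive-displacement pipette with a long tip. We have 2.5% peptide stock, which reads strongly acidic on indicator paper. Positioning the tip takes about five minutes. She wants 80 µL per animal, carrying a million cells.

My first instinct is to add NaOH so the cells don't wait in acid. But neutralizing this peptide beforehand makes compact clumps and increases cell death. Sonicating the clumps would rescue viability, yet leave a material that clings to a slide and is mostly gone from a beating heart within an hour. A different pipette changes none of that, since the coat probably has to finish assembling on the tissue.

So I will add no base. These cells tolerate the mixture's pH of 4–5 for an hour, and it stays pipettable for at least twenty minutes, which covers her positioning time.

What I must control is the final peptide, at 0.8–1.0%. I will sonicate the stock to thin it, bring 26 µL to 40 µL with concentrated sucrose to give about 10% sucrose, and gently add the cells in 40 µL of Hanks' balanced salt solution once she can see the heart.

The new tip is untested, so I will stain dispensed cells against saline controls at 10 and 60 minutes, then look for labeled cells on the heart an hour after closure.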